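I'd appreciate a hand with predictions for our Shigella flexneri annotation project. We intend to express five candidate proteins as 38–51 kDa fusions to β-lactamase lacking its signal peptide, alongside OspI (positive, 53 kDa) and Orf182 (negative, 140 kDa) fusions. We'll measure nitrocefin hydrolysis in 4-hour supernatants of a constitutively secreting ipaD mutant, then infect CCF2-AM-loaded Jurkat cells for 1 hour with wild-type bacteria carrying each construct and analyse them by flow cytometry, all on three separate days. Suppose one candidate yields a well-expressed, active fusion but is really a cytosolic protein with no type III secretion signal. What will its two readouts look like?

If this candidate were wrongly called a substrate while both controls behaved, the cause would have to be something that Orf182 does not share with it. Size is the obvious difference, since a 140 kDa negative control cannot show whether a 38–51 kDa fusion escapes more easily. However, even your smallest fusion is far too large to cross intact bacterial membranes, and porins pass only solutes below roughly 600 Da. The type III apparatus selects and unfolds its substrates, and deleting ipaD removes the control over when it secretes without making it a general leak. Small size would not carry a protein across the Jurkat membrane either, so this explanation does not hold up.

The controls would also miss lysis caused by one particular construct. That could raise its nitrocefin rate, but approaching the OspI signal would require appreciable cell damage, which nothing here suggests. Enzyme spilled during infection would also remain separated from the CCF2 in the Jurkat cytosol. Wild-type bacteria that invade still enclose their own fusion protein, and little should be released within an hour. Lysis might therefore add a slight supernatant background, but it is unlikely to make both assays positive.

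Expect this candidate to be negative in both readouts. Its nitrocefin rate should be near the Orf182 background and far below OspI, with the supernatant staying essentially yellow over the initial measurement. The Jurkat cells should retain uncleaved CCF2 and remain green, with a blue fraction near that of Orf182, while OspI produces a clear blue-shifted population. Given that the fusion is well expressed and active, you can reasonably score it as neither secreted nor translocated under these conditions.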